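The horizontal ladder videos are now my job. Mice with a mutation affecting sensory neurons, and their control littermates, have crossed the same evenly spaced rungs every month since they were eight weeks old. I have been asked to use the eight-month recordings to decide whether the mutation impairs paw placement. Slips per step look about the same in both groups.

These mice know this ladder. Practice may have helped the mutants more than the controls, so matching scores could conceal poor coordination. I need untested littermates of the same age, or else an unfamiliar, irregular rung pattern run in the same week as the usual one. A deficit appearing only there would suggest compensation, though irregular rungs are also harder. I am extrapolating from limited rotarod evidence, so I cannot assume a hidden deficit. Until we check, I will report similar slip rates "in repeatedly tested mice, with learned compensation not excluded".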